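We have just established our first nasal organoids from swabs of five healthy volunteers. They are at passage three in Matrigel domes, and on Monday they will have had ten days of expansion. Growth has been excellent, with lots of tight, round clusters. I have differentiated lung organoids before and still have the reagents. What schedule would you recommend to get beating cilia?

Hollow them out first. Nasal organoids, unlike your lung cultures, mostly stay solid, and switching directly can yield few beating cilia, probably for lack of internal space.

From Monday, give four days of Advanced DMEM/F-12 with nothing but HEPES, GlutaMAX and penicillin/streptomycin stocks, each at 1%, refreshing on Wednesday. On Friday, confirm that lumens have enlarged and begin complete PneumaCult-ALI plus 10 µM DAPT, changed every other day. Look for dense beating 6–10 days later, counting all organoids.

Experience across labs is mixed, so compare against a directly switched well.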